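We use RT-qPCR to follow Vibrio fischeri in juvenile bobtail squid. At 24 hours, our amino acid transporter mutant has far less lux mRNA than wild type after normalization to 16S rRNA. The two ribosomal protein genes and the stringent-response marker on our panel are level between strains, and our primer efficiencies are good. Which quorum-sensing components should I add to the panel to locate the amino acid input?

Hold off on new primers until you know that the mutant remains inducible in the light organ. Normalized qPCR, like sequencing, measures relative abundance. Bacteria that have gone quiet may keep normal ratios of your control transcripts while failing to turn on lux or anything else.

Introduce a fluorescent reporter driven by an inducer unrelated to quorum sensing, and check both strains in culture. Expose one set of squid shortly after colonization and another at 24 hours, with vehicle groups for each. Keep exposure just long enough to separate wild type from vehicle. Without that separation, you cannot interpret the assay.

Using a second label to find every bacterium, score the fraction above the vehicle threshold in each animal. Plate light organs from matched animals to check survival.

An early response that vanishes only in the mutant, despite continued viability, points to quiescence. A late response comparable to wild type makes your expanded panel worthwhile, although local conditions could still differ. This concern rests on one bacterium in macrophages, so let the squid experiment decide.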